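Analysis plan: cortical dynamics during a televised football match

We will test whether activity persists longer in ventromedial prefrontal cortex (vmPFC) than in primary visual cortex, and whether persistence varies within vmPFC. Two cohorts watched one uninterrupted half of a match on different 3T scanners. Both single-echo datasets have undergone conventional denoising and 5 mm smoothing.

Our primary outcome will be the agreement between cohorts after adjustment for temporal signal-to-noise ratio (tSNR). Raw maps are insufficient because weak signal beside the sinuses appears to carry slow noise, which can imitate prolonged neural activity. We therefore will not treat long estimates as conservative.

For every voxel, tSNR will be the pre-denoising mean divided by the standard deviation over time. We will fit a·exp(−bt) + c to autocorrelations out to 100 seconds, or further if they have not flattened. Decay time will be ln[a/(0.1 − c)]/b, and fits with c ≥ 0.1 will be flagged as never crossing.

Because evidence across laboratories is inconsistent, we will check the expected negative association by plotting decay time against tSNR. Within each cohort, we will then regress vmPFC decay time on tSNR, and correlate the resulting residual maps across cohorts.

The comparison with visual cortex will be repeated in voxels matched on tSNR, with conclusions based on regional order. Successful replication will not be presented as proof of neural origin, since both cohorts have similar sinus anatomy.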